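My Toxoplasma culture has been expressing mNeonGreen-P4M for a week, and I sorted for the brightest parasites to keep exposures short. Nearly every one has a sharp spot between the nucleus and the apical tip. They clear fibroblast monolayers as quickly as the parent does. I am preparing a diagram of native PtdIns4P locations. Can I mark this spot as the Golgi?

Hold off, because your sort favoured parasites in which P4M can create that spot. At high levels it clusters undersized vesicles carrying dense granule cargo, even while growth stays normal. Stain your line and the probe-free parent for GRA3, then compare that channel alone. If cargo is scattered in the parent but bunched at your spot, label the spot probe-induced. Base the diagram on dim cells or a weaker binder such as GOLPH3, using only expression levels that leave GRA3 looking parental, and confirm the Golgi assignment with TgSORTLR.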